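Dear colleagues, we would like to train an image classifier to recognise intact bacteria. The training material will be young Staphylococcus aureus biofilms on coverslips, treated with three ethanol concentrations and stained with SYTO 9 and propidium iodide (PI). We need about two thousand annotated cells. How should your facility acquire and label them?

Your labels will depend on a signal that advanced injury may extinguish, making severe cases look untouched. Cells dying from a fluorescent reporter virus, for instance, go dark and get scored as uninfected. Bacteria without nucleic acids would similarly escape PI, and your classifier could learn to call them intact.

SYTO 9 also binds around the cell's border, where PI leaves it in place, so apparently empty cells can mimic live ones in widefield. Colour labels would give only maximum survival and minimum damage, and not even that if extracellular PI staining is common.

Other groups' results conflict, so first check your green cells on our structured illumination system. Using separate channels, label PI-free green interiors as intact, and both red interiors and hollow green rings as damaged.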